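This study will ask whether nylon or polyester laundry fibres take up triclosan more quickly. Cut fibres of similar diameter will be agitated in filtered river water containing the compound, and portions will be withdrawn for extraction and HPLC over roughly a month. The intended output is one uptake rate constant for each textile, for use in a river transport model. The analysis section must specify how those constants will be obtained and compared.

We will first test whether one constant can describe each curve. With polystyrene and polypropylene particles in simple media, a fast initial rise can push the k from q = qe[1 − exp(−kt)] to twice, or even ten times, the slow-phase value and reverse comparisons. For fibres in river water, this is a risk that we must check.

Sampling will be dense initially and continue to a near plateau, with linear sorption and depletion held to 10% or less. Alongside the conventional fit, we will:

1. Fit q = qe − (qe − q0)exp(−kt), both freeing the intercept q0 and removing (0,0).
2. Fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q(0) = 0, where r0 is the initial rate, τ the transient's relaxation time and qe the equilibrium uptake. A small q0 will not excuse this step, as it can conceal blended phases.
3. Compare early and late residuals, vary starting values, and quote ranges where the models are inseparable.

If k barely shifts and neither refit is clearly better, the conventional constant will be used. Otherwise, the modellers will receive separate fast and slow phases. We will rank the textiles only where both refits give the same order.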